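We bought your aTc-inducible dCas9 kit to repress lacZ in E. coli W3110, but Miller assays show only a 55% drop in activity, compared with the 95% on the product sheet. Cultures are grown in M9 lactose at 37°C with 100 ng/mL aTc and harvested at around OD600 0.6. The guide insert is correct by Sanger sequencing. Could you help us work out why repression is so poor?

My best bet is the lactose medium. Cells need LacZ to grow on lactose, so the best repressed cells fall behind and you enrich for those with weak or broken repression. Less LacZ also changes allolactose levels, which complicates the comparison.

Start from fresh colonies in M9 with 0.4% glycerol, 0.2% casamino acids and the plasmid antibiotics. Add 1 mM IPTG to induce lacZ, keep aTc at 100 ng/mL, and compare with an identically treated non-targeting control. A lactose culture run alongside will show whether the medium was responsible.

If repression is still weak on glycerol, check these in order:

- Old enzyme may be carrying over. LacZ is stable and is lost mainly by dilution, so a 95% drop takes more than four doublings even with perfect repression. Include aTc in the preculture, then dilute to OD600 0.005 and harvest at 0.4 to 0.6.
- The aTc may have degraded in light. Try a fresh stock at 100 and 200 ng/mL, with cultures shielded.
- The guide may be poorly placed despite having the intended sequence. It needs an adjacent PAM and should bind the promoter or the non-template strand early in the gene.

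If none of that helps, retransform with the original dCas9 plasmid and try a second guide, since sequencing the insert would miss a damaged dCas9.

If you must use lactose, compare adding aTc at inoculation with adding it once exponential growth begins, with about six doublings left before harvest. Waiting may give weakly repressed cells less of a head start, though that is uncertain for lacZ.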